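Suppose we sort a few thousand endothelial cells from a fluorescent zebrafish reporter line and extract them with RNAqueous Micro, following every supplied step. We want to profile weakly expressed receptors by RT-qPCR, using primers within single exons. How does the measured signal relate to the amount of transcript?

Signal reflects cDNA plus surviving genomic DNA. Omit reverse transcription and only DNA remains. With G genome copies, a single-copy gene offers G templates and an n-copy repeat offers nG, so at similar efficiency the repeat reveals traces the gene misses.

In small embryo preparations, DNA survives RNAqueous's DNase, whereas RNeasy Plus Micro's gDNA Eliminator leaves hardly any. Sorted cells may rank differently. Start with RNeasy, then assay 2 ng of untranscribed RNA for elfa and the repeat loopern4, beside water and a genomic DNA positive control. If elfa amplifies or loopern4 is strong, digest with Heat&Run and retest.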